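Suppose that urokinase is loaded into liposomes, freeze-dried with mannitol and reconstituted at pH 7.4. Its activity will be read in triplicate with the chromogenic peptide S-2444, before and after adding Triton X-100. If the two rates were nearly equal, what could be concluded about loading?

Any conclusion depends on an untested zero, the activity of enzyme behind a membrane. A barrier may only reduce activity, and whatever remains gets credited to another source. In worms, similarly, deleting part of a gene's control region can spare a neuronal response that losing the whole gene abolishes. The reason is unknown, but the lesser change makes the gene look unnecessary.

Here, any colour made by enclosed urokinase would be assigned to free enzyme, and a loaded batch could be rejected as empty. Equal rates would leave the question open.

In freeze-dried echogenic liposomes, enclosed tPA can cleave small substrates while shielded from the protein inhibitor PAI-1. Results vary between laboratories, so test whether urokinase does likewise. Give intact and lysed samples a fourfold molar excess of active PAI-1 for five minutes, and divide each rate by that of its uninhibited partner. Confirm that free urokinase is almost fully inhibited. Activity that survives in intact liposomes but disappears with detergent may resemble failed inhibition, yet it is the protected fraction to report.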